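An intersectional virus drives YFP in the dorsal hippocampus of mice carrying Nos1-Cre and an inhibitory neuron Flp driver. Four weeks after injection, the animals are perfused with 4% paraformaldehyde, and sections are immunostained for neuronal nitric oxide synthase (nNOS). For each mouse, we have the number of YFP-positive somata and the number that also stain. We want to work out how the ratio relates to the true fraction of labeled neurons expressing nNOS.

A soma scores positive when its cell expresses nNOS and the antibody detects it there. Barring false positives, observed fraction = true fraction × detection probability.

Fixation in 4% can roughly halve that probability, mimicking poor targeting. To raise it, reduce concentration as well as duration: fix briefly in 1% paraformaldehyde only, then recalculate 100 × double-positive somata / YFP-positive somata. Evidence is limited, so stain both preparations together.

Exclude signal from newly visible pyramidal cells. Because some neurons stain only in their processes, detection remains below one, making your percentage a lower bound.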